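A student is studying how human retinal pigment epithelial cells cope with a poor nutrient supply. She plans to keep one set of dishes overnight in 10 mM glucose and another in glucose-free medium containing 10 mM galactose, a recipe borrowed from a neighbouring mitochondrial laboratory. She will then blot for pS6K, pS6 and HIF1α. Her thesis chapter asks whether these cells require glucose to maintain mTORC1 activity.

**1. If pS6K is unchanged, can she conclude that mTORC1 is indifferent to glucose shortage?**

She cannot. Cells fed galactose may cover their energy needs by respiring, which leaves AMPK with no reason to inhibit mTORC1. LPS-activated mouse dendritic cells behave this way, although simply reducing their glucose strongly suppresses mTORC1. A missing HIF1α band would not settle matters either, since those cells lose it under both treatments.

**2. Which experiment would answer her question?**

She should withdraw glucose without supplying an alternative sugar. Washed cells go into 10, 5, 2, 1 or 0 mM glucose with dialysed serum, beside a 20 nM rapamycin control. Declining pS6K and pS6, with rising pACC in viable cells, would support glucose dependence linked to energy stress.

**3. Can she assume that retinal cells compensate in galactose?**

No, because the pattern comes from qualitative blots in a single culture system. She should measure pACC in each medium and calculate ATP-linked respiration by subtracting oxygen consumption after oligomycin from the basal rate. Cells that cannot respire enough may activate AMPK even in galactose.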